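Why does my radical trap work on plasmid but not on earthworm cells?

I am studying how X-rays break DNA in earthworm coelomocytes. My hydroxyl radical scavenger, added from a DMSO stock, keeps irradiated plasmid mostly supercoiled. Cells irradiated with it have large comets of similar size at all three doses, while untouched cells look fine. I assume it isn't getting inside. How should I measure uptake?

Large comets that ignore dose can arise when cells are damaged before irradiation, or when the assay saturates. Your scavenger or its DMSO could be responsible, through cellular effects that plasmid cannot show. Carboxy-PTIO, despite protecting naked DNA, can itself give lymphocytes around 60% comet damage, which plasma treatment leaves unchanged. Results differ across laboratories, cells and assays, sometimes even showing protection, so you must test coelomocytes directly.

Before measuring uptake, prepare unirradiated slides with scavenger, matched DMSO, buffer and a positive control. Keep concentrations, embedding, time and temperature identical to your experiment. If either additive exceeds buffer beyond replicate spread, cut the concentration or incubation and verify plasmid protection again, or switch compounds.

Then run zero plus several doses below saturation, at least three times independently, and plot raw scores. Starting high and staying there implicates the reagent, and subtracting the baseline would fake protection. Starting normally and rising slowly indicates protection, which an unrelated scavenger should confirm. Uptake becomes worth investigating only when your curve follows the vehicle all the way from zero.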